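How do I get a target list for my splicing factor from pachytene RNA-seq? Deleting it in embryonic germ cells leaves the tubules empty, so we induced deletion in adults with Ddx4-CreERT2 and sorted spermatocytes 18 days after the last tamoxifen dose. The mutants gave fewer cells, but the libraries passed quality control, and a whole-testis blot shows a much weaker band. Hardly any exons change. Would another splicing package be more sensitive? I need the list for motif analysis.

First stain any remaining sorted cells for the factor, because you may have sequenced mostly cells that never deleted it. Protein can vanish from nondividing spermatocytes in days. When those cells die without replacement, a later sort recovers the escapers. Your blot could be weaker simply because the expressing cells are missing, and software cannot recover their RNA.

If the sorted cells are largely positive, find a new harvest date. Take mutants and tamoxifen-treated controls on days 0, 2 and 4 after dosing ends, adding days 6 and 8 if you can. On staged sections, measure pachytene cells per tubule and the fraction lacking the factor. Their product estimates the usable material. Sort on the earliest day when most are negative and numbers are still near normal, even if depletion is incomplete. That could be as soon as day 2, but timing is not well established across genes.

Run TUNEL too, since dying cells can add secondary changes to your motif analysis, and check depletion in each animal before making its library.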